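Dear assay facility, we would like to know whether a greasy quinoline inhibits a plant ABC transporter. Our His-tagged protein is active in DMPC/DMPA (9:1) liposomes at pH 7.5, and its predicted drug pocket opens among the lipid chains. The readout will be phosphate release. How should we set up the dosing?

Dear colleagues, your compound must pass through surrounding material to find its target. Whenever that passage is difficult, a responsive target seems unresponsive. In fish retinas, cells under leftover eye jelly stain faintly and go uncounted, which probably makes crowded regions look sparse.

Your covering is the bilayer, and it could make you discard a real inhibitor. One bacterial transporter needs roughly 30 times more quinoline in your lipids than in POPE/POPG, possibly through poor penetration. For a plant protein this is only a suspicion, so let us test it.

Please send your usual liposomes and a batch resembling the protein's native membrane, at equal lipid-to-protein ratios. We will titrate both from equimolar to at least 300-fold excess, preincubating for one hour at room temperature, each against its own solvent control. If one mixture permits inhibition at lower doses and preserves basal activity, adopt it.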